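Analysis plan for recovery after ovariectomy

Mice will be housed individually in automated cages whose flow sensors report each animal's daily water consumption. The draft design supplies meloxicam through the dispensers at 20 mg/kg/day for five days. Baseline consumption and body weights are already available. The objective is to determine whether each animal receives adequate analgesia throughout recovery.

Daily totals will not count as evidence of continuous cover, because mice drink predominantly overnight. We will calculate daytime carryover as 0.5^(hours without drinking ÷ half-life). Meloxicam's 2.3-hour half-life leaves about 5% after ten hours, so we expect troughs below the estimated therapeutic range, although their effect on pain is unproven. The drafted course also risks intestinal injury and severe illness, especially in females. We will therefore substitute a veterinarian-approved drug or route before enrollment, and judge it by plasma levels and pain scores at the end of each dark and light phase sampled.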